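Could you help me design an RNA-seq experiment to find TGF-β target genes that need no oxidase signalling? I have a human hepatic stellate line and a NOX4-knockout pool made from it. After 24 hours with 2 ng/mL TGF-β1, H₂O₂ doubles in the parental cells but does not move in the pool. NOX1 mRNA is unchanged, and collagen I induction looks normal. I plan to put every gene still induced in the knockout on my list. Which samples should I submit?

Hold the submission until you know that the pool makes little H₂O₂. NOX4 loss can remove the induced rise while NOX1 sustains a higher baseline, which would fill your list with oxidase-dependent genes. Stable NOX1 mRNA cannot exclude this, because its activity depends on partners.

1. Most importantly, calculate H₂O₂/(mg protein × hours) for both genotypes, with and without TGF-β1, and compare the rates directly. Low, flat output supports your design, whereas high, flat output suggests another source.
2. Profile all NOX and DUOX isoforms, p22phox, NOXO1, NOXA1, RAC1 and the NOX2 partners, confirming changes by immunoblot. Raised p22phox is a clue, although its causal role is unproven.
3. If output is high, silence NOX1 in the pool with siRNA, since stable double knockouts may be unobtainable. Require both H₂O₂ and collagen induction to fall.
4. If they do, sequence parental cells given control, NOX4, NOX1 or both siRNAs, each with and without TGF-β1.

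List only genes that stay inducible while output is demonstrably suppressed. Labs disagree about this compensation, so check a second line too.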